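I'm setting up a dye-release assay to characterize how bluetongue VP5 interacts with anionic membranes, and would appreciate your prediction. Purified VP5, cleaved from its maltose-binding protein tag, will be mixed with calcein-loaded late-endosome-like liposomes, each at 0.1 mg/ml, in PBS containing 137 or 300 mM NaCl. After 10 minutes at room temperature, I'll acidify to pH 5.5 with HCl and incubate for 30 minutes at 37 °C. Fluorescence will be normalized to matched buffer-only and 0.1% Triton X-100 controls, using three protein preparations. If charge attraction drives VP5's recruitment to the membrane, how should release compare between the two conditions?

Acidification makes VP5 more positively charged and triggers its membrane activity, while the liposomes remain anionic. Raising NaCl from 137 to 300 mM shortens the screening length from roughly 0.75 to 0.55 nm and lowers the membrane's surface potential. Summed over several charged contacts, that can weaken binding considerably. Cleavage removes the tag as a tether, and any free maltose-binding protein should not permeabilize the vesicles.

Salt could also precipitate VP5, mimicking screening. That would require a substantial loss specifically at 300 mM, an ordinary protein purification concentration far below typical salting-out conditions. Acid may promote some aggregation, but both samples receive it, and nothing given suggests a large salt-dependent difference.

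The extra NaCl also adds roughly 300 mOsm outside the vesicles. If their contents are balanced against ordinary PBS, they will shrink, concentrating already quenched calcein and relaxing the membrane. This could modestly alter leakage, but vesicles generally tolerate such shrinkage, and the matched buffer controls capture spontaneous release and baseline changes.

Finally, HCl and Triton can affect the readout. Calcein fluorescence depends on pH and somewhat on detergent, but controls at the same salt and final pH leave little differential error. Phosphate buffers weakly at pH 5.5 and salt shifts its pKa, so reaching that pH may take slightly different acid volumes in the two buffers.

If charge attraction drives recruitment, normalized release should be lower at 300 mM than at 137 mM NaCl. A partial reduction is likelier than abolition, since screening is incomplete and hydrophobic insertion can still follow binding. The fairly high loading, roughly one VP5 per 75 lipids, could narrow the gap if release approaches completion by 30 minutes, so the direction is more predictable than the size.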